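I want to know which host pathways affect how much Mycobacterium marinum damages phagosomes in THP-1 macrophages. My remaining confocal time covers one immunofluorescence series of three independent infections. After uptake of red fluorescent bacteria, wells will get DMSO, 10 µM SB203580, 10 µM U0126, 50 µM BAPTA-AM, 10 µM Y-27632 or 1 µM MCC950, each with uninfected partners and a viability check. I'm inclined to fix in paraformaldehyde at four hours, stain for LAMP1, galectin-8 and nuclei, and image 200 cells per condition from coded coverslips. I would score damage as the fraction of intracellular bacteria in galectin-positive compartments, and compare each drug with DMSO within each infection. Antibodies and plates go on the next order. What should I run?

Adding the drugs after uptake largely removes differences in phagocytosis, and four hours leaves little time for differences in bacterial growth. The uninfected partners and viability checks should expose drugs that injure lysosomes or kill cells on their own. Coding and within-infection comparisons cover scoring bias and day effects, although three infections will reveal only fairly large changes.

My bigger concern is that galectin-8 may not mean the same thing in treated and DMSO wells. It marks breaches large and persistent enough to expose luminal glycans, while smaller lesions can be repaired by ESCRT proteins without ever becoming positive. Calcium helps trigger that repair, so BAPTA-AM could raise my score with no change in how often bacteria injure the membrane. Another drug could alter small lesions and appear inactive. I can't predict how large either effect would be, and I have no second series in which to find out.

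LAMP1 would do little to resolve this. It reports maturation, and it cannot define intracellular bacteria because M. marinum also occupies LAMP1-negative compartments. Before reassigning its channel, I should ask the reverse question: could a drug stop my marker from reaching a membrane that really is broken? Galectins bind glycans without calcium, so first principles would not warn me. There is experimental evidence, though limited, that BAPTA-AM can nearly abolish galectin-8 recruitment while galectin-3 still labels the damaged phagosomes. The mechanism is unknown, but that arm could look protected when it isn't. Staining both in the same cells would show whether this happens here.

I'll order a galectin-3 antibody in place of LAMP1, from a different host species than the galectin-8 antibody, and confirm by widefield that infected DMSO wells give a clear signal at four hours. Then I'll run all six conditions, with the galectin-3-positive fraction of bacteria as my main score and galectin-8 scored independently, never pooled. If galectin-8 falls while galectin-3 holds or rises, I'll suspect failed recruitment. If both fall, protection remains provisional, since galectin-3 can miss small lesions.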